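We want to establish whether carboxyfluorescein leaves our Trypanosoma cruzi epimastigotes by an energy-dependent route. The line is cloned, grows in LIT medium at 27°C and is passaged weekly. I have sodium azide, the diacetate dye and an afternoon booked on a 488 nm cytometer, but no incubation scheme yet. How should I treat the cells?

You will be inferring a need for fuel from what changes when you cut it off. That works only if the fuelled system gets well ahead of the starved one before you look. A process that idles under ordinary rearing conditions can seem to need no energy at all.

Your unpoisoned cells therefore have to lose appreciably more dye within the chase. If you default to the culture incubator, azide will move only around one cell in twenty into the retaining gate, inviting you to call the loss passive. At 37°C it moves nearer a third, probably because the controls pump faster.

Use 37°C for detection even though the cells grow at 27°C, and run 27°C alongside, particularly as strains may differ. Pretreat with 40 mM azide for an hour in glucose-free PBS, keeping treated cells and controls in PBS throughout. Load with 5 µM dye for 30 minutes at the assay temperature, and save an aliquot on ice to check for unequal loading. Spin, allow 30 minutes in prewarmed dye-free PBS, then chill. Score each sample against its control from the same temperature, and confirm that the warmed, azide-treated cells remain viable.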